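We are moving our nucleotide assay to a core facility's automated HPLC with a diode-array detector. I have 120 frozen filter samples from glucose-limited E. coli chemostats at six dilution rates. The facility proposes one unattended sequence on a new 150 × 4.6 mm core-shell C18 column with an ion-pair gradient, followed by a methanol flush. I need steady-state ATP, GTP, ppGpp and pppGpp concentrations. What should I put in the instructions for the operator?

Phosphate groups bind divalent metals, and methanol removes those metals poorly. That is the likely reason ppGpp can separate into a spike and an overlapping low hump within 30–50 injections, on a column otherwise good for roughly 250. Your sequence therefore needs chelating washes throughout.

Have the operator verify pH 8 compatibility and record a ppGpp standard's initial area, width and symmetry. Then program this block after every 20–25 injections:

1. Pump 20 mL of 5% acetonitrile.
2. Pump 20–30 mL of 50 mM EDTA, pH 8.0.
3. Follow immediately with 30 mL of 5% acetonitrile to keep EDTA from precipitating in the next step.
4. Run the normal organic flush.
5. Equilibrate with ion-pair buffer until retention is steady.

Repeat the standard every ten injections, however good ATP and GTP look. This schedule rests on limited experience, and your hardware may behave differently. Wash sooner if the standard deforms, and suspect column damage if EDTA cannot restore it.

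Washing may still leave your low steady-state levels unreadable, so first try extracts spiked at realistic concentrations. If ppGpp is lost in the baseline or pppGpp is missing, reserve C18 for ATP and GTP. Run the alarmones on a 5 µm, 150 × 4.6 mm strong anion-exchange column, isocratically at 1.5 mL/min in 0.36 M ammonium phosphate, pH 3.4, containing 2.5% acetonitrile. Read at 252 nm, allow about five OD600 units of cells for basal ppGpp, and confirm identities by spiking every 10–20 runs because retention shortens.

Finally, extract in cold acetic acid, spiking some duplicate samples while still frozen. Recovery equals (spiked area − unspiked area) / pure standard area. Divide each nucleotide's result by its own recovery, since you may lose about half the ppGpp and much less ATP.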